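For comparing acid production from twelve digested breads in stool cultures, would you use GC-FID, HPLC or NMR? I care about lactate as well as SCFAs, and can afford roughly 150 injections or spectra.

I'd use HPLC, because it measures lactate, acetate, propionate and butyrate in one injection without derivatization.

Start with an Aminex HPX-87H or equivalent column and guard, using 5 mM sulfuric acid at 0.6 mL/min and 50 to 60 °C. Inject 10 to 20 µL of centrifuged, 0.2 µm filtered supernatant and allow about 45 minutes per run. Use refractive index detection, ideally with UV at 210 nm to help reveal overlapping peaks. Calibrate from about 0.5 to 50 mM, diluting samples as needed.

Run the twelve breads, a no-substrate digestion blank and an inulin control with three donors at 0, 6 and 24 hours. That takes 126 injections, leaving 24 for standards, spikes and repeats. Keep the early sample because lactate is often consumed by 24 hours, and time zero because breads, especially sourdoughs, bring their own acids, which even dialysis may not fully remove. Compare breads by each bottle's change from its own time zero, minus the blank's change. Incubate duplicate bottles and freeze the spare supernatants. Before committing, spike one culture sample to check that lactate separates from succinate and formate.

NMR is better if a facility already runs fecal samples routinely, or you also want ethanol and other metabolites. Choose GC-FID if low levels of branched SCFAs matter, or your HPLC peaks overlap badly, and add an enzymatic assay for both D- and L-lactate, since routine SCFA GC methods measure lactate poorly.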